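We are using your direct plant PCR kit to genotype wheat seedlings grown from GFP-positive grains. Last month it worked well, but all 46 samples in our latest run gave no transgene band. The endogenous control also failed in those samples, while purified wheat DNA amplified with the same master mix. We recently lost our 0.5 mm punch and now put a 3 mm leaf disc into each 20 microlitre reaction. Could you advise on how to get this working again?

The larger disc is almost certainly the problem. A 3 mm disc contains 36 times as much leaf as a 0.5 mm disc, which can release enough inhibitors to stop a 20 microlitre reaction. That explains why the endogenous control failed while purified DNA amplified. Please treat all 46 seedlings as unscored.

The simplest fix is a replacement 0.5 mm punch, and a biopsy punch of that size will do. Meanwhile, cut pieces about 0.5 mm across from young leaf with a scalpel, make sure they are submerged in the mix, and keep last month's cycling conditions. If they are hard to cut that small, a 50 microlitre reaction gives more tolerance.

You can also keep the 3 mm punch and make a crude extract. Follow the dilution protocol if your kit includes one. As a starting point, crush each disc with a pipette tip in 50 microlitres of dilution buffer, spin briefly, and use 0.5 to 1 microlitre of supernatant per 20 microlitre reaction. This also leaves template for repeats.

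Before rerunning everything, test three or four seedlings with the endogenous primers, comparing a tiny leaf piece, neat extract and a 1:10 dilution. Include a water blank, plus purified wheat DNA with and without a 3 mm disc. If adding the disc stops the purified DNA from amplifying, you have confirmed inhibition. Then repeat all 46 from fresh tissue using the best condition, with known transgenic and wild-type controls. If even the diluted extracts fail, a CTAB or spin column preparation is the dependable fallback.

Between plants, clean the cutter with dilute bleach, rinse it with water and dry it, since carried-over tissue can give false positives and residual bleach inhibits PCR. Only score a seedling as negative when its endogenous control amplifies.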